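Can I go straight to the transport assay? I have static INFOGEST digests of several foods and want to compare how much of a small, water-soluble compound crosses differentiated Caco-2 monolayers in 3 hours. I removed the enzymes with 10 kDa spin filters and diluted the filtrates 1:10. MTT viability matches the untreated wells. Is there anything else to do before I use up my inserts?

Cells can look normal by MTT while the barrier between them leaks. At 1:10, a 10 kDa filtrate can sharply lower transepithelial electrical resistance (TEER), inflating apparent absorption even though intact enzymes are gone. Switch to 3 kDa, which generally preserves the barrier at that dilution.

Centrifuge your digests and a water digest at 4,500 × g for 10 minutes. Spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes, keeping both spins at 4°C. Filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM. Assay your compound before and after ultrafiltration to detect losses.

Pilot each food for 3 hours beside medium-only controls. Normalized TEER (%) is 100 × (treated after / treated before) / (control after / control before). Both it and viability must reach 80% of control, or you should dilute further. Only some foods tolerate 1:5.

Other labs report mixed results, so let that pilot decide whether this works for your cells.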